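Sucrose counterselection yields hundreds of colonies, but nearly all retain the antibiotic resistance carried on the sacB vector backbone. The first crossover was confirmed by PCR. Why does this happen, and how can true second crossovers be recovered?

These colonies most likely still carry the integrated plasmid with an inactivated sacB. Such mutants dominate when second crossovers are rare or when a mutation arises early in the culture. The other common cause is weak selection. Restreak a few on sucrose alongside the original integrant: if only the integrant dies, they are sacB mutants. If it grows too, either the conditions are wrong or its sacB is already defective.

Start again with three or four independent integrants that are demonstrably sucrose sensitive. Grow them without antibiotic or sucrose overnight, with one or two further passages to allow recombination. Plate serial dilutions on salt-free LB with 10% filter-sterilised sucrose at 25 to 30°C, as low salt and cooler incubation often improve killing. If the organism needs salt, use the minimum it tolerates.

Patch 100 to 200 colonies with and without antibiotic, including smaller, later ones. Test the sensitive colonies by PCR with primers outside the homology arms, because excision can restore the wild type as well as give the mutant.

If no integrant is sensitive, sequence sacB in your plasmid stock. If excision remains rare, lengthen the arms to about 1 kb each or switch to another counterselection, such as mutant pheS or I-SceI cleavage.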